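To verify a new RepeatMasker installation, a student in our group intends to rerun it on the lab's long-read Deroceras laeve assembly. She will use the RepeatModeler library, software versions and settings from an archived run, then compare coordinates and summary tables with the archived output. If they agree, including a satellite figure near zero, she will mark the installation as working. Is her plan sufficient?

Yes. That satellite figure would matter if she were estimating total repeat content, because this workflow misses most tandem sequence in D. laeve, where a separate Tandem Repeats Finder run adds more than a quarter of the assembly. Her purpose, however, is to reproduce an earlier output. Identical inputs and settings are the right test, and merging in another program's hits would spoil the comparison. She should run RepeatMasker alone and sign off the installation when the outputs match.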